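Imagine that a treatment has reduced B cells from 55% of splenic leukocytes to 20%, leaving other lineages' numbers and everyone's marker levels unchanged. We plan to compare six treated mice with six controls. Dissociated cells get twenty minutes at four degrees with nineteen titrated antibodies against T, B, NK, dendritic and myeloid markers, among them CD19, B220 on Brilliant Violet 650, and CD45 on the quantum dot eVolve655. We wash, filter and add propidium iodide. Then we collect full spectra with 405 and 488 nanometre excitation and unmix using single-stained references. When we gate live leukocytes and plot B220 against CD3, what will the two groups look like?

Unmixing works best on bright, well-separated markers on cells with little autofluorescence, and it needs each dye to have a distinct signature that matches its reference. Mouse splenic lymphocytes are classic material for this, so the real question is whether BV650 and eVolve655 differ enough, given that every B cell carries both.

Their peaks nearly coincide, and a single bandpass filter would struggle. However, the quantum dot has a narrow, symmetrical emission and is also excited at 488 nm, while BV650 has a broader red tail, residual donor emission near 420 nm and little excitation at 488 nm. Your acquisition captures those differences. Shared photon noise from CD45 will broaden the B220-negative population, but it would have to approach the very bright B220 signal of B cells to obscure them. That is unlikely with titrated reagents and matching references.

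The other trap is reading percentages as numbers. Non-B cells rise from 45% to 80% of leukocytes, so each unchanged lineage gains about 1.8-fold in share.

Both groups should therefore show a distinct B220-positive, CD3-negative cluster, a CD3-positive, B220-negative cluster and a double-negative group, with few double positives and the same cluster positions. The B220 cluster will fall from about 55% to about 20%, with CD19 separating out the few B220-positive non-B cells. If T cells are roughly 30% in controls, they will be about 53% after treatment, and double negatives will go from about 15% to 27%, without either having expanded.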